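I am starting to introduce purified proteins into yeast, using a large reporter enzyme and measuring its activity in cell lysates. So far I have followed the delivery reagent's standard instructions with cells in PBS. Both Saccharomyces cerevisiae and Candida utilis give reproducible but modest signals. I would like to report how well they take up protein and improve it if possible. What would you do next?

A quick report might blame the wall for modest uptake when the likelier limit is your buffer. With the cell-penetrating reagent Xfect, even tetrameric β-galactosidase reaches similar levels in intact cells and spheroplasts of both species. Keep your cells whole.

Grow them in YPD and cross two buffers, PBS and salt-free 10 mM MES at pH 6.0, with two harvests, early-log (OD600 under 1) and mid-log. Use 4 × 10⁷ cells per mL. Give 4–5 µg of β-galactosidase half an hour with Xfect at room temperature, then an hour with cells at 20–37°C.

After a PBS wash, remove adhering enzyme with 1% trypsin for five minutes at 37°C. Wash, lyse, and express ONPG hydrolysis as OD420/(minutes × assay mL × OD600). Run protein without peptide for background, and free enzyme in each buffer to distinguish catalysis from uptake.

For *C. utilis*, expect early-log cells in MES to more than double the signal. Strain coverage is thin, and the gain in *S. cerevisiae* is uncertain, so adopt whichever of your four conditions performs best.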